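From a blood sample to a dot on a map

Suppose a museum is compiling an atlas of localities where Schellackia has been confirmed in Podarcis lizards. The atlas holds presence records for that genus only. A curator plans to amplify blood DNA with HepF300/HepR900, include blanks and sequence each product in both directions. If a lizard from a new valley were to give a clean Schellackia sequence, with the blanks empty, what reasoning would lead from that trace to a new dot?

The answer follows from what happens to the DNA at each stage.

1. A blood extract contains lizard DNA along with DNA from parasites in the sample. There may be one kind of parasite or several.

2. HepF300/HepR900 was designed for Hepatozoon, but it also amplifies eimeriorinids, including Schellackia and Lankesterella. A band therefore needs sequencing before it can be given a name.

3. Sanger sequencing reads the pooled product. If one sequence makes up nearly all of that pool, the trace looks clean, even when the extract held another parasite.

4. A lizard with both Hepatozoon and an eimeriorinid can thus read as the eimeriorinid alone. This is known from only a few Podarcis co-infections. The primers may favor eimeriorinid DNA, or the more plentiful template may prevail.

5. It follows that a clean Schellackia trace has two possible sources. One is a lizard with Schellackia and no Hepatozoon, and the other is a lizard with both.

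6. Those possibilities must be separated when the aim is to count Hepatozoon infections or co-infections. In that work, the read is scored "eimeriorinid present, Hepatozoon undetermined", and the extract is retested by melt-curve qPCR for the Hepatozoon peak.

7. This atlas records only confirmed Schellackia presence, and the lizard has Schellackia under both possibilities. Neither proposed explanation for the masking could create a Schellackia sequence from an animal that lacked the parasite. Finding Hepatozoon on a retest would leave the map exactly as it was.

One sequenced PCR is therefore sufficient, and the curator can proceed as planned. She should check that the two reads agree, confirm the identification against reference sequences, file the sequence with the host and coordinates, and add the dot for the valley.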